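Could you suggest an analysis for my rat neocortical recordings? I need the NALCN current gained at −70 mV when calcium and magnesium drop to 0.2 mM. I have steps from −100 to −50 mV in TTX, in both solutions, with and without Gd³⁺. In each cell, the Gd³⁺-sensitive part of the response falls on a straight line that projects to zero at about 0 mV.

Use your −70 mV measurements directly. Subtract each cell's low-divalent response in Gd³⁺ from its response without blocker, then report the mean and confidence interval.

That reading misleads when low divalents also recruit a Gd³⁺-sensitive outward current near rest, pulling the reversal well below 0 mV. One would then multiply the −100 mV difference by 0.7, accepting a rough estimate that runs low if hyperpolarization reduces NALCN conductance. Your straight lines project to NALCN's expected reversal, so there is no such masking to correct.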